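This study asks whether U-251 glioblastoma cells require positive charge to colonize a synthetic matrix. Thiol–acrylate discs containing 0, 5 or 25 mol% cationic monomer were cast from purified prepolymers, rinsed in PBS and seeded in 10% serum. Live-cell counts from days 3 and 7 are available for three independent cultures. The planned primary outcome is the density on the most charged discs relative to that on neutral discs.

Such counts arise from both network charge and whatever remains after curing. Residues probably suppress attachment while high charge masks them, so even tenfold differences may reflect processing. Because evidence is limited, we will test this directly. Cured discs of every formulation will be dialyzed against water for several days, disinfected in 70% ethanol for one hour, and seeded alongside rinsed discs with and without ethanol. Two-way ANOVA on biological replicates will test the charge-by-purification interaction. If neutral recovery brings the density ratio toward one, we will conclude that charge is not required.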